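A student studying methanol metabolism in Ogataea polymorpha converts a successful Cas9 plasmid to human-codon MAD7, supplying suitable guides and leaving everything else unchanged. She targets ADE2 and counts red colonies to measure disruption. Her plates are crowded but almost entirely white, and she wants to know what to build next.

1. Which inherited part should she question first?

She should question the nuclear localization signal. In Komagataella phaffii, the usual SV40 signal supports Cas9 but can make MAD7 roughly tenfold less efficient than Set7's signal does.

2. Why not simply adopt host codons?

Recoding can eliminate editing and depress transformant yield, and its effect depends on the signal.

3. What should she compare?

She should cross C-terminal SV40 and Set7 signals with several coding sequences, keeping the guide fixed and recording red fractions and yields. Set7's advantage may not transfer between species.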